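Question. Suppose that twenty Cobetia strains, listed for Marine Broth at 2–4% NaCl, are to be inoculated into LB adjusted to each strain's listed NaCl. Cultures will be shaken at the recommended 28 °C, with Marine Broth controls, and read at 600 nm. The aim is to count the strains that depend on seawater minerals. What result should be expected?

Model answer. Temperature stress is an unlikely problem, since the strains stay at their recommended 28 °C. However, the design assumes that a requirement stays constant when its background is replaced. If the amount needed depends on the other ingredients, copying the number can leave an organism outside its growth range.

Here LB is the new background and NaCl the copied number. Any strain left short of salt would be scored as mineral-dependent, so the count may be too high.

This needs checking in Cobetia, but its relative Halomonas often needs more NaCl in LB than in Marine Broth, for reasons unknown. Most of its low-salt failures grow once NaCl alone reaches 8%, so failure at matched salt does not establish a missing nutrient. Test LB at 80 g total NaCl per litre, with 20 g as the fallback, allow 14 days from frozen stock, and subculture any rescue. Count a strain as mineral-dependent only when adding the mineral restores growth.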